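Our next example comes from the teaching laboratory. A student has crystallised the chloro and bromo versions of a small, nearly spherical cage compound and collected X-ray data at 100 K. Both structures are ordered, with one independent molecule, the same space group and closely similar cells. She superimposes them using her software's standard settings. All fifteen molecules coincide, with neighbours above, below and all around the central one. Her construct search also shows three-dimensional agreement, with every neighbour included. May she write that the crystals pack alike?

Yes, she may. Think about what it takes for fifteen matches to mislead you. If molecules are very long or flat, the nearest fourteen neighbours can all sit inside one double layer. Mercury then tells you that the layers agree, while the next layer could be placed quite differently. That is when you need twenty or thirty molecules to see the stacking.

Now, what shape are hers? They are practically balls, and the matched neighbours enclose the central molecule on every side. Her cluster already samples the packing in all three directions. The other way to be fooled is for XPac to build a 3-D construct out of every second molecule, but she has no skipped neighbours, and the cells correspond directly.

So she keeps the default comparison and writes it up. She says that the crystals are isostructural, names the atoms and tolerances she used, and gives the dissimilarity index and the root-mean-square deviation, with fifteen of fifteen beside it. Nothing here calls for a bigger cluster.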